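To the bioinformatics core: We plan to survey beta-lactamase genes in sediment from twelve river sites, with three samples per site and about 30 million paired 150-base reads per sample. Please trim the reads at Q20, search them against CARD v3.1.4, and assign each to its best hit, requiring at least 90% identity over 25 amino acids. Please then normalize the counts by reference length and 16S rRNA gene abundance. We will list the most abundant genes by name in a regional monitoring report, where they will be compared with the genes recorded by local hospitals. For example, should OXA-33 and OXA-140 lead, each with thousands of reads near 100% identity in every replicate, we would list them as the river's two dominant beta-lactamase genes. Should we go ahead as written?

What does the report need these names to mean? Because they will be compared with hospital records, readers will take each as evidence that a particular variant is in the river. I need to see whether the pipeline supports that.

Could trimming or sampling noise create the leaders? I doubt it, since Q20 trimming mainly removes unreliable bases, and thousands of reads in every replicate are well beyond chance. Could normalization? Dividing by 16S abundance leaves the ranking within a sample unchanged, and full-length beta-lactamases are broadly similar in size.

Does choosing the best hit merely label a read? Here I see trouble. A read covers at most 150 ÷ 3 = 50 amino acids of a protein roughly 270 long, and named OXA variants can differ by a single residue. Many reads will match several variants equally well. A forced choice may then follow database order, piling a whole group's reads onto one arbitrary name.

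Doesn't identity near 100% settle it? No, because a read from a shared region matches every close relative perfectly, including environmental ones absent from CARD. A stricter threshold would leave those ties intact. Doesn't replication help? It supports the presence of the group, but the same tie would be broken the same way in every sample.

What would that do to the comparison? The river could appear to carry unusual variants while actually carrying the hospitals' common ones, or appear to share a variant that it lacks.

So would I go ahead as written? No. I would keep the search, but pool counts into groups of closely related sequences and collapse the hospital records into the same groups. I would name an individual variant only where a full-length assembly, supported by read pairs across its distinguishing positions, establishes it. In your example, I expect the OXA signal to be real, but I am confident that these counts alone cannot establish OXA-33 and OXA-140 as the dominant genes.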